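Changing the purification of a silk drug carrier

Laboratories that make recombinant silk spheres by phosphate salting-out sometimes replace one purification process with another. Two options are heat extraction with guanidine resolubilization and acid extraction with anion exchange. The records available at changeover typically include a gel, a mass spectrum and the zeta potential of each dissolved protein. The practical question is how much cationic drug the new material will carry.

A forecast based on those records can put the two materials in the wrong order. Drug binds to assembled particles, and acid-extracted silk that is less negative in solution can become about twice as negative as its heat-purified counterpart once both are spheres. Doxorubicin loading can rise by half or more. Differences in folding before assembly may be responsible, but the evidence is narrow, and each silk and drug needs checking.

Prepare both sets together, using one volume of equally concentrated silk per ten volumes of 2 M potassium phosphate at pH 8. Determine particle zeta potential in 10 mM NaCl and examine porosity by electron microscopy. Expose 1 mg of particles overnight to 1 ml of aqueous drug at 25 µg/ml, then calculate:

Loading = (starting concentration − supernatant concentration) × volume / particle mass.

Test a neutral compound in parallel. An advantage restricted to the cation suggests electrostatic binding beyond any gain in area.

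Precipitation followed by guanidine thiocyanate treatment erases the differences in size and texture. Its effect on charge and loading remains unestablished, so both must be measured again.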